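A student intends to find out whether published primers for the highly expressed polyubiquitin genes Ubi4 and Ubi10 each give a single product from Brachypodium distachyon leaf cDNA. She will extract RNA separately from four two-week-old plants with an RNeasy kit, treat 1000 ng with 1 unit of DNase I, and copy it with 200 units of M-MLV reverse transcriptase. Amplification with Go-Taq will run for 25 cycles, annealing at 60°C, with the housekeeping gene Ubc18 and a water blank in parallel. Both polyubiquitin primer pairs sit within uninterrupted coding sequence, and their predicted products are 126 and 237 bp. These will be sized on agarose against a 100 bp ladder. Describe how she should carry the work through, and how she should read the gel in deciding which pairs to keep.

She should check RNA quality, treat with DNase, inactivate the enzyme and reverse-transcribe each plant's RNA separately. She should then amplify all four cDNAs with each primer pair, including the water blank, and run the products on roughly 2% agarose.

Surviving genomic DNA would give products of the same size, since neither amplicon spans an intron. After column extraction and DNase treatment, however, traces are unlikely to show at 25 cycles, and these abundant transcripts will greatly outnumber them. They should not affect her choice.

Ubc18 should amplify from every cDNA, and the blank should be empty of product. A diffuse band below 100 bp suggests primer dimer. Because polyubiquitin genes contain tandem 228 bp repeats, priming in neighbouring repeats would show as extra bands about 228 bp apart.

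She should keep each pair that gives one sharp band in all four plants, just above the 100 bp marker for the 126 bp product or between 200 and 300 bp for the 237 bp product. Pairs giving reproducible extra bands or smears should be optimized or replaced.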